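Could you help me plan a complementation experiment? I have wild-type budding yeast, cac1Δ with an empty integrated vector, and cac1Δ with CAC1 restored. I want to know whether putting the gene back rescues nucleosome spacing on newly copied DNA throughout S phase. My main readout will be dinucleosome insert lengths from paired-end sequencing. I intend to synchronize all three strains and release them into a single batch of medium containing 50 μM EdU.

Change the label for all three strains. Your empty-vector strain may respond to that much EdU with checkpoint activation and a badly disrupted S phase. An apparent spacing rescue could then reflect restored EdU tolerance, and collecting the mutant later would still give you stressed cells. An isotope shift marks replication without altering DNA chemistry.

1. Make each strain's DNA uniformly heavy by growth at 30°C on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate.
2. Add alpha factor for 90 minutes. Filter, wash and transfer to light rich medium with alpha factor for another 60.
3. Wash and release into light medium at 23°C, omitting EdU.
4. Fix at roughly five-minute intervals from 33 to 60 minutes and at 80, adjusting to your strains.
5. Digest with MNase, preserving some dinucleosomes. Purify the DNA and load it into 1.4 g CsCl per gram of Tris-EDTA.
6. Run a vertical rotor for 50 hours at 65,000 rpm, 18 hours at 50,000 and 3.5 hours at 28,000.
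7. Take about 20 fractions. Dialyse and sequence the heavy-light (replicated) and heavy-heavy (unreplicated) pools from every digest.
8. Confirm that early heavy-light reads centre on origins and spread similarly across strains. To estimate DNA age, divide the one-sided distance containing half the reads around isolated origins by 1.6 kb/min.
9. Compare dinucleosome lengths and promoter-aligned peaks between pools. Without Cac1, expect nascent spacing roughly 5 bp wider in mid S phase, followed by substantial recovery. Rescue should reduce that widening.

You will get only about sixfold enrichment and miss DNA younger than about five minutes, when most wild-type organization occurs. Also, the EdU problem is known only qualitatively, in this one mutant. Lower doses and pulse-chases are unvalidated, so compare S-phase progression and checkpoint activation with and without label before trying them.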